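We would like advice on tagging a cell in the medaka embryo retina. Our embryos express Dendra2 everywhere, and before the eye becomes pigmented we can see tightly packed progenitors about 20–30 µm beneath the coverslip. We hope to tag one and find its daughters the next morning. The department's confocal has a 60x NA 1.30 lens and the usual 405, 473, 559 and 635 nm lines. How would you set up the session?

Leave the 405 nm laser off, as it would also tag progenitors along the beam and give you false daughters. Your microscope can already perform primed conversion, in which blue light readies Dendra2 and red light finishes the switch. Through that 60x lens, deliver 2–4 µW at 473 nm together with 1–2 mW at 635 nm. Sweep a 4–5 µm circle within the cell at maximum speed for up to a minute. Expect conversion to span roughly 4–8 µm vertically. Performance in medaka is uncertain, so verify a lone red cell with a z-stack.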